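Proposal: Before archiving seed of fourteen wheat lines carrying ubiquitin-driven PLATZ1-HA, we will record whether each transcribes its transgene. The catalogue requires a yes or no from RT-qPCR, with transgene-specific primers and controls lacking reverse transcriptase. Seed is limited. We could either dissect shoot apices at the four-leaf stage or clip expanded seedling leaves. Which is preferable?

Review: An activity is being inferred here from a quantity present at one moment, which can mislead when the product's lifetime varies. Paired sister astrocytes in mouse cortex, for example, overstate late cell division, probably because old pairs stay together. With PLATZ1-HA the error is an underestimate: leaves apparently degrade the protein, so western screens belong in apices or young stems, and blanks call for MG132 treatment of living cells.

That degradation may well occur in your seedlings, but to alter your answer it would have to remove what you measure. You are asking only whether RNA is made, and this transcript is readily detected in leaves even when the protein is not. Dissection would destroy shoots without improving the catalogue. Clip the leaves, run the RT-qPCR as proposed, and let the plants set seed.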